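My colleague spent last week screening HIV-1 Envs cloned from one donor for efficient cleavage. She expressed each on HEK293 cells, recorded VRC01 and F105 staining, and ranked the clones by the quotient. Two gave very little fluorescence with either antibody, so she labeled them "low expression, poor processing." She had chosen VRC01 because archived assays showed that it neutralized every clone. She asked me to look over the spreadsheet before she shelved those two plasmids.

Ranking by VRC01 over F105 is customary, but it assumes that a cleaved Env will stain with VRC01. Glycan shielding around the CD4 binding site can suppress both antibodies on a well-expressed, fully processed trimer, and sensitivity to neutralization does not guarantee staining. Neither of her labels follows from these data.

I advised her to restain with 2G12 and PGT121, which report expression from elsewhere on the protein. She should also titrate PGT151, PGT145, F105, b6 and 39F, subtract mock throughout, and divide each signal by that of a marker the clone binds. Cleaved and uncleaved controls, scaled to that same marker, supply the thresholds.

High PGT151 with low F105, b6 and 39F earns a clone its place regardless of VRC01. PGT145 adds support, though its epitope can be absent. High non-neutralizing binding rules a clone out, while expression alone leaves the question open.

For surviving clones, she should check that disabling cleavage raises non-neutralizing binding without changing expression. A blot of immunoprecipitated plasma membrane Env should then show mostly gp120. Nobody should assume that her two clones will pass, since how often the quotient misleads is unknown.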